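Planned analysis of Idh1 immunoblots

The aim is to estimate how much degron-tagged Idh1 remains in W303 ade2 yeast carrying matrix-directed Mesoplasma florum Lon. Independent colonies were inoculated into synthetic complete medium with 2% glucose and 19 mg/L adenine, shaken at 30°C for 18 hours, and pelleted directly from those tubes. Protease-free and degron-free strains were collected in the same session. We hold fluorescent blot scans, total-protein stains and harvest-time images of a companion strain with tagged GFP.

Standard densitometry is appropriate. This protease gives false negatives in ade2 yeast when cells still have ample adenine, as happens with heavy supplementation or an exponential-phase harvest. Our cultures started with 19 mg/L and grew undiluted for 18 hours, which takes them through adenine exhaustion. The existing samples will therefore be analysed as collected.

1. Measure each Idh1 band within the detector's linear range and subtract local background.
2. Divide by the lane's total-protein signal to correct for loading.
3. Calculate the fraction remaining as the corrected signal with protease divided by the corrected signal from the tagged, protease-free strain on the same membrane.
4. Report each colony's value, with the mean and a confidence interval. Repeat lanes from one extract will be averaged first.

The degron-free strain will show whether Idh1 abundance changes independently of the tag, and the GFP images will serve as the routine check of protease activity. If the reporter has faded but Idh1 persists, we will report poor depletion of this particular fusion.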